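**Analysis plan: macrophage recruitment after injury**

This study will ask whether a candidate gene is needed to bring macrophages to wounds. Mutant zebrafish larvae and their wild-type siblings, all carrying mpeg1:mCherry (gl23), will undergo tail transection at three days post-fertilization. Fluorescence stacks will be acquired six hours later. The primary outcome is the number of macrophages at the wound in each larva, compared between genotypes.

A quick tally of red cells would overstate macrophage numbers and could present a neutrophil defect as a macrophage defect. The gl23 transgene marks some neutrophils, enough to inflate the tally by something like a third at this timepoint.

All experimental larvae will therefore also carry mpx:GFP (i114). We will image both colors through the whole tail, with thresholds and bleed-through established in single-transgenic siblings. A scorer blind to genotype will examine individual slices between the caudal vascular loop and the wound edge.

Cells will be recorded as red-only (R), green-only (G) or double-positive (D). D requires both signals to fill one outline uniformly. Superimposed cells will be scored separately, and red cells whose green is confined to inclusions will remain in R. **The primary comparison will use R, and neutrophils will be reported as G + D.**

For each genotype we will also give the overlap, D/(R + G + D), and the relative overcount, D/R. No fixed correction will be applied, since existing estimates come from one laboratory and depend on the reporters and injury. Any macrophage phenotype will be confirmed with a csf1r reporter, omitting pigment cells.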